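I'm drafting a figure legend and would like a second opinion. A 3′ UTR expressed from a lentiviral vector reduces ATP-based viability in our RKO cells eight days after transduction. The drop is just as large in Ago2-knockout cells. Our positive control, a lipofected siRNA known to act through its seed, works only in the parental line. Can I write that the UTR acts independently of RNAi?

Not yet. Ago2 loss can disable a transfected siRNA while expressed shRNAs keep working, possibly through other Argonautes. Findings differ among labs, so test this in your cells.

Express at least two known seed-acting shRNAs and a scrambled control, matching the UTR's vector, selection and timing. Confirm expression and normalize to negative controls within each genotype. If the knockout rescues both shRNAs but not the UTR, you have evidence against RNAi. Otherwise, or until then, write only that Ago2 is not required in these cells and RNAi remains possible.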